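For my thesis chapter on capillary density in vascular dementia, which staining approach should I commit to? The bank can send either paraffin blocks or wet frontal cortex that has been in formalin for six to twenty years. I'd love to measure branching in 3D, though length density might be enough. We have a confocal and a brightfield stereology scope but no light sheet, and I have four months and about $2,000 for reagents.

Request both now, since delivery may be your slowest step, and give wet tissue a two-week pilot before committing. Long-fixed cortex can often be labeled for 3D confocal imaging without retrieval or clearing, though vessel markers need checking. Match groups for fixation time, age and postmortem interval.

Pilot collagen IV and GLUT1 on free-floating 100 µm vibratome sections from two or three cases, including the longest fixed. Reduce autofluorescence with 18 to 24 hours of UV in PBS, permeabilize in 0.3% Triton X-100 and block. One incubation can leave faint, superficial labeling that mimics antigen loss, so give three 72-hour rounds of fresh primary at ordinary dilution, shaking at 4°C, then two two-hour rounds of far-red secondary at room temperature. Try heat retrieval and a lipofuscin quencher on parallel sections. If vessels label evenly through the stack and no-primary controls are clean, commit to wet tissue for both branching and length density.

Otherwise, use collagen IV with DAB on paraffin blocks embedded soon after autopsy. Cut 8 to 10 µm sections onto charged slides, and compare citrate pH 6 retrieval for 20 minutes at about 95°C with proteinase K at 20 µg/ml for 10 to 20 minutes. Titrate a paraffin-validated antibody around its suggested dilution, incubate overnight at 4°C, and use polymer HRP detection. This should fit your budget for a few dozen cases, though check sectioning fees. The wet route uses much more antibody, so price it first.

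Collagen IV also labels empty basement membrane strings, which can increase in disease. Score these separately, or stain adjacent sections for endothelium with GLUT1 or biotinylated UEA-I lectin. The lectin is also my fallback if collagen IV is patchy.

Working blind, sample gray matter systematically from a random start. For paraffin, count vessel profiles under 10 µm across on your stereology scope. Length density is twice the number of profiles per unit area, assuming random vessel orientation, which you should state as a limitation. Record cortical thickness too, because atrophy can raise density and hide capillary loss. If the bank can cut 40 to 50 µm sections and you have the Space Balls probe, that avoids the orientation assumption.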